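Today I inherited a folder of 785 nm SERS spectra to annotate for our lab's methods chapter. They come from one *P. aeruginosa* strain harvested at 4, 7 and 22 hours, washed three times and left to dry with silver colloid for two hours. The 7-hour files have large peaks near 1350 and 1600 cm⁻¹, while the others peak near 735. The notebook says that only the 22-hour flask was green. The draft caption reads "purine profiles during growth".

The odd spectra are probably late exponential, and these cells dried on the silver. Drying apparently frees what cells hold, so washing doesn't exclude pyocyanin. Nor does the pale flask, since this signal can come and go before the broth turns green. I'll compare whole spectra with pyocyanin and nucleobase standards on our colloid, then repeat the harvests at equal density. I'll also test the filtered last wash and supernatant from undried cells with colloid. Release is only an inference, but bands confined to dried cells would support it. The caption waits.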